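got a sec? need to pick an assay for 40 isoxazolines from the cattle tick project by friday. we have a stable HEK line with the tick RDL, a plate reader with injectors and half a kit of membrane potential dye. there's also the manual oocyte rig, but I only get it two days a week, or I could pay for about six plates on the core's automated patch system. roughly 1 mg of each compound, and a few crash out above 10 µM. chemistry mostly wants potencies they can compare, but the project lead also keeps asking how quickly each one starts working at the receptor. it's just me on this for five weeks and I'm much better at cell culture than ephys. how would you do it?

I'd run all 40 in the dye assay for potency, then use the automated patch plates to measure onset on about eight. That suits your cell culture skills, and the dye is too slow and nonlinear for true receptor kinetics.

Spend week one on cell density, a GABA curve and a reference such as fluralaner, aiming for a Z′ above 0.5. If the window is small, replace most of the buffer chloride with gluconate to increase the depolarization. Book the core now, and order enough dye from one lot to cover the screen.

In weeks two and three, run ten-point, threefold curves in duplicate on three separate days, starting at 10 µM, or 3 µM for the poorly soluble ones. That's about nine 384-well plates or thirty 96-well plates. Preincubate for 60 minutes, inject GABA at EC80, and put vehicle and reference wells on every plate. Read before injecting to catch dye interference. A milligram makes roughly 180 µL of 10 mM stock, which is plenty. These compounds stick to plastic, so dilute serially in DMSO and go into buffer last, keeping DMSO constant at 0.5% or less.

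Add a run with a five-minute preincubation too. The IC50 shift between 5 and 60 minutes gives your lead a rough fast or slow label for every compound, though it also reflects membrane partitioning. Retest the biggest shifters at two hours so you don't underrate their potency.

In week four, patch compounds spanning those shifts and potencies, with one plate for setup, four for data and one spare. Apply brief GABA pulses every minute in continuous compound, fit the decline against vehicle wells, and compare rates at matched concentrations. Look at the first pulse separately before fitting, because lotilaner arriving together with low GABA can enlarge the first response of fly RDL before inhibiting later ones. That may not hold for your compounds on tick RDL, so check on the setup plate. If you see an overshoot, report it separately and fit from the second pulse. Use one concentration per well because washout is poor. That leaves week five for repeats and analysis.

Oocytes are the fallback for your top four or five if the cells won't seal. If the dye fails instead, spend the patch plates on potency first.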